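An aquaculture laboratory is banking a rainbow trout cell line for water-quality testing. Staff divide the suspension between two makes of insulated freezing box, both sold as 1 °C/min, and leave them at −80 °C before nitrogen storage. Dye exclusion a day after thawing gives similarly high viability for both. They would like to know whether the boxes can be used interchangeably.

Start with what happens in the vial. As ice forms outside a cell, water leaves through its membrane. The time available is

time = temperature drop/cooling rate.

Thus −10 to −40 °C allows 30 minutes at 1 °C/min, but only ten at 3 °C/min. Cells that retain too much water risk internal ice. Insulation and thermal mass can produce differences this large between boxes with matching labels.

Now consider the count. If H cells are healthy, I are injured but exclude dye, and D are dead,

viability = (H + I)/(H + I + D).

Equal viabilities therefore need not mean equal healthy fractions, and two further measurements follow.

First, record the temperature each minute in a dummy vial of freezing medium, running each normally loaded box about four times. If either crosses that interval in far less than 30 minutes, insulate it and retest.

Second, let injury emerge. Compare death, cell number and any relevant secreted product with unfrozen cultures at 24 and 96 hours. The best rate for this line is uncertain, so let that recovery decide.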